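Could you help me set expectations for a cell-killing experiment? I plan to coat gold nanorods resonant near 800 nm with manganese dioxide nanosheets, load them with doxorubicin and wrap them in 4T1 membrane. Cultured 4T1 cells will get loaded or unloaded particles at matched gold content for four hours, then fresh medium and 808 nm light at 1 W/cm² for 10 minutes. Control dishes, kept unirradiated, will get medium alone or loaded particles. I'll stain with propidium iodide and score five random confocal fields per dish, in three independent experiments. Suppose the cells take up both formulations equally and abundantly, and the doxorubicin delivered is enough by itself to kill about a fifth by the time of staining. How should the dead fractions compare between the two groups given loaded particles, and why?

Both groups receive the same doxorubicin dose, so the comparison turns on what the light adds. Gold nanorods efficiently convert near-infrared light to heat. A manganese dioxide coat can shift their resonance to longer wavelengths, but the band is broad, and the coat is degraded by acidity and glutathione in cells, so useful absorption at 808 nm should remain.

The medium change leaves only cell-associated gold to do the heating, which would matter if uptake were poor. You have specified abundant uptake, though, and ten minutes at 1 W/cm² delivers 600 J/cm². As a rough estimate, absorbing just 5% of that would warm a 2 mm layer of medium by about 35 °C before heat losses. Even with substantial losses, damaging temperatures are within reach for a well-populated dish starting near 37 °C.

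Heating denatures proteins and damages membranes, letting propidium iodide in. It also speeds doxorubicin release and makes cells less able to cope with the drug. The unirradiated cells experience only the drug released as their particles break down, while your irradiated, unloaded group will show how much killing occurs without it.

The loaded, irradiated dishes should therefore have a clearly higher dead fraction. Expect about a fifth dead without light and substantially more, plausibly most cells within the illuminated area, with it, because photothermal damage and enhanced drug action add to the baseline killing.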